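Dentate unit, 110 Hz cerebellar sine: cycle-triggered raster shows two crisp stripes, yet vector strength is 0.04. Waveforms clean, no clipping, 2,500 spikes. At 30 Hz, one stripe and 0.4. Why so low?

The two stripes are almost certainly cancelling. Vector strength averages each spike's phase as a unit vector, so two similar clusters half a cycle apart (4.5 ms at 110 Hz) sum to nearly zero, however tight each one is. Your single stripe at 30 Hz has nothing to cancel it.

Double every phase and recompute, which gives vector strength at 220 Hz. It should jump. Report both harmonics with the cycle histogram, and run Rayleigh on the doubled phases. Do this at every frequency and judge responsiveness from the larger value, or your tuning curve could dip where locking is strongest. Plot the two curves separately, since stripes must be half as wide to score equally after doubling. For one measure across frequencies, use an entropy-based modulation index, which doesn't assume a single peak, with matched spike counts.

As for why there are two stripes, I'd consider these:

- The cell may be driven on both half-cycles. The likeliest route is converging input from Purkinje cells that face different ways in the folded cortex and are excited by opposite polarities, though direct drive could contribute. Check the interspike intervals: a peak near 4.5 ms means it sometimes fires at both phases in succession, while none means it uses one or the other. Plot phase against time as well, since a phase flip midway also cancels.
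- Two units could be merged, each preferring a different polarity. Compare waveforms between the stripes and look for refractory violations below about 1.5 ms. Re-sort if they separate.
- Residual artifact could be biasing detection, even without clipping, because 110 Hz and its harmonics get through the spike filter more readily than 30 Hz. Look at the cycle-averaged filtered trace. If there's a ripple, subtract it, detect again and see whether both stripes survive.
- The trigger could be catching either zero crossing, splitting one stripe into two. Confirm that triggers are 9.09 ms apart and always on the same slope of the recorded stimulus.

If those checks are clean, you have a well-locked cell with two preferred phases. Next time, run an amplitude series at 110 Hz. One stripe appearing at a lower current than the other would fit two routes of activation with different thresholds, but wouldn't prove it. Unequal opposing inputs can blur into one stripe when locking is weak, so both may also be active at 30 Hz.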